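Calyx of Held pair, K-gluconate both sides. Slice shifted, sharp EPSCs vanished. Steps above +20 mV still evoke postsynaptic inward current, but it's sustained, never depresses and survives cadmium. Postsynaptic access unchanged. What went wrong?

Most likely the shift broke your presynaptic seal, and positive steps now drive potassium from the open pipette onto the principal cell. That would give a sustained inward current that never depresses and ignores cadmium, with postsynaptic access unchanged.

The postsynaptic trace alone can't prove it, so inspect the same presynaptic sweeps without leak subtraction. Look for nanoamps of holding current, no membrane capacitive transient or voltage-gated currents, and a linear I-V through the origin. Symmetric postsynaptic jumps at step onset and offset support this, and the response should fade as you withdraw the pipette.

If the seal holds, the pipette may have passed through the thin calyx into the principal cell, so both electrodes share one cell, though that current should have no threshold. Match the holding potentials and step each pipette by −10 mV. Large, mirror-image currents in both directions confirm continuity.

If nothing transfers, suspect a damaged or displaced terminal whose potassium efflux still reaches the postsynaptic cell. That current should track the presynaptic voltage-gated outward current, and should disappear in pairs with presynaptic cesium and TEA, though so would potassium ejection.

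In each case the current isn't transmitter release, so keep only the sweeps before the shift and start a new pair. Use a snug harp, steady the perfusion at about 1 to 2 ml/min and approach the calyx tangentially at its thickest edge. About 50 µM Alexa dye in the presynaptic pipette will show immediately whether you're filling a cup or a soma.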